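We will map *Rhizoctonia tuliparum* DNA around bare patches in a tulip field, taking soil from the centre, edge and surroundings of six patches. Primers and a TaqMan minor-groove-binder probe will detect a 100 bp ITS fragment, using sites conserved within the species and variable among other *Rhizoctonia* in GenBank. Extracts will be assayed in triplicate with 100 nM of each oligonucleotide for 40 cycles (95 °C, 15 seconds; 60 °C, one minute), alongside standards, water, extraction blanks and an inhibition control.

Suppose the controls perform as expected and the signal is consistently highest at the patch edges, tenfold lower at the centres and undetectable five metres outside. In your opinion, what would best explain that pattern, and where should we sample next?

Soil qPCR works best when the target is finely dispersed and easily lysed, so that a small scoop represents the whole sample. R. tuliparum only partly fits that description, because it survives as large, tough sclerotia. One fragment can dominate an extract, while a neighbouring scoop contains nothing. That would produce erratic highs and lows, however, and is unlikely to give the same ranking across six patches. It mainly weakens the negatives at five metres, which could miss sparse sclerotia.

A related concern is that fresh mycelium may release DNA more readily than old sclerotia, which an inhibition control would not reveal. To erase your gradient, recovery would have to be about ten times worse at the centres. With thorough grinding and bead beating, I would expect a smaller bias, although I would not equate tenfold less DNA with tenfold less infective inoculum.

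The probe could also detect an unsequenced relative, since GenBank covers soil fungi incompletely. That organism would have to match all three oligonucleotide sites and closely track the disease, which is unlikely. Sequencing a few edge products would be a sufficient check.

I think the best explanation is that the fungus is spreading outward from established foci. It multiplies on living bulbs and shoots at the margins, while at the centres it has exhausted its host, leaving sclerotia and decaying residues. Next, I would sample radial transects across each edge, roughly every 20–25 cm for the first metre on either side, then at two and three metres outside. Take cores from the surface to bulb depth, homogenise generous samples, and extend the transects along the direction of cultivation. Lift plants at and just beyond the margin for qPCR and culture of bulb necks and shoots. Positives among apparently healthy plants would locate the front, and marking the edges now will let you confirm its advance.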